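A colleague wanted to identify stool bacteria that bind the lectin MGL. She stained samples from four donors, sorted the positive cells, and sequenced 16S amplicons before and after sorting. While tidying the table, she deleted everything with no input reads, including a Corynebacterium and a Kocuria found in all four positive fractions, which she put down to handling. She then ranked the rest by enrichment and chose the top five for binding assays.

Her ranking can stand, but both deleted organisms deserve testing. Sorting can reveal binders too rare to detect in stool, and even a cell from someone's hand may be collected because it binds. She should list them separately and unscored, since any pseudocount would determine their rank. Unless blanks or negative fractions of equal cell number contain similar levels, she should stain pure cultures with MGL and require inhibition by both 100 mM GalNAc and, separately, 10 mM EGTA. That tests binding. Whether they live in the donors needs its own evidence.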